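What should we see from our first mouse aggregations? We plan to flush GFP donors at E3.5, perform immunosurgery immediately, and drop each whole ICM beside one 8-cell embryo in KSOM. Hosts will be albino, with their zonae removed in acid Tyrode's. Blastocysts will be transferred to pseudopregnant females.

Best answer. Beginners often fear that the partners won't make contact, but removing the zona takes away the barrier.

Dropping in an intact tissue does leave its direction to luck, which matters if one side is already an epithelium, probably because the host's outer layer cannot grow across it. That is why an E4.5 ICM needs its primitive endoderm against the blastomeres. Facing outward, the endoderm takes the place of trophectoderm, yielding blastocysts that can implant but don't reach term.

Your ICMs will be used at E3.5, before the endoderm has sorted into a layer, so they have no wrong side. Pair them just as planned. Expect blastocysts with green cells inside, and, with competent transfers, some live chimaeras.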